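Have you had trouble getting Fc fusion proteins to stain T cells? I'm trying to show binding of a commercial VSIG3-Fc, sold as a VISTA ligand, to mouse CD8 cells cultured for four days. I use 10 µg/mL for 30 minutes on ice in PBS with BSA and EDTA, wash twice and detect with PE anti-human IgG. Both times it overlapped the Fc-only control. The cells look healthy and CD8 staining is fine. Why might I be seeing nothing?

Fc fusions often stain poorly, and the likeliest problem here is too little VISTA for a weak interaction to register. Activated mouse CD8s can express it well, but can lose it within a day of being seeded or split to ordinary densities. Stain a parallel aliquot with anti-mouse VISTA, alongside fresh splenic myeloid cells as a positive control. If the CD8s are dim or negative, try keeping a new culture at roughly 3 million/mL or more in 96-well plates. That threshold may vary, so confirm expression before optimising anything.

Next, check the species of the VSIG3 portion and what the vendor actually tested. The interaction was described mainly with human proteins, and binding in an ELISA doesn't guarantee binding to mouse VISTA on cells.

Even a real interaction may not survive two washes and a secondary incubation. Increase avidity by precomplexing the fusion with PE anti-human Fc for 30 minutes, starting around a 2:1 molar ratio of fusion to secondary. Try 3, 10 and 30 µg/mL fusion for an hour on ice, wash once and acquire immediately. Treat the Fc control identically, and use an Fc-specific secondary adsorbed against mouse IgG. Dropping EDTA is easy, although it is a less likely culprit. Acidic buffer matters mainly for VISTA binding to PSGL-1, so I wouldn't count on it here.

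The most informative next experiment is to stain 293T cells transfected with mouse VISTA, human VISTA or empty vector, confirming expression by antibody in separate tubes to avoid competition. Also capture some fusion on protein A beads and stain with a PE F(ab')2 anti-human Fc to check detection. Binding to mouse transfectants but not CD8s suggests insufficient receptor density, while binding only to human VISTA indicates a species problem.

If neither binds despite working detection, try another lot or test the purified proteins by SPR or BLI before spending more mice. Should you get a CD8 signal, show that it disappears on VISTA-deficient cells before calling it VISTA binding.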